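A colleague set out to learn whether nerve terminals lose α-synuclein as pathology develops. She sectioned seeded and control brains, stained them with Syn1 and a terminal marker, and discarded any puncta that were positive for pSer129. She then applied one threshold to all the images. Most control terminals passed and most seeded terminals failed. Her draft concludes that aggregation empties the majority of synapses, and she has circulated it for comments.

The conclusion needs support from a second epitope. Aggregation may conceal residues 91–99, which Syn1 requires, and discarding pSer129-positive puncta does not exclude concealment in the rest. A C-terminal antibody could show that most of these synapses are merely dimmer.

She should return to every animal and stain neighboring series with the marker plus either Syn1 or Syn9027, which binds residues 130–140. The pSer129 stain belongs on its own series to avoid competition. Terminals should be defined and counted by the marker, with each antibody's threshold taken from its own negative control and applied to both groups.

After subtracting background and averaging per animal, she should present 100 × (1 − seeded mean / control mean) for each antibody. Positive fractions come second, because their decline can differ severalfold between antibodies that show similar dimming.

She can claim depletion if both intensities drop. Loss peculiar to Syn1 should be labeled possible masking, as that mechanism is not established. Comparing control positivity and shifting the thresholds will help reveal whether sensitivity explains the gap.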